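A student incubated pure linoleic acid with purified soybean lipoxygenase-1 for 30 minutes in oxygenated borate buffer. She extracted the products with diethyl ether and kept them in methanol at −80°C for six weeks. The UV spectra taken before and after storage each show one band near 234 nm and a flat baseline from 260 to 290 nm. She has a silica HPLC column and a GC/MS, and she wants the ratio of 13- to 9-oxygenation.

**1. The usual approach is to treat the stored extract as a record of what the enzyme made. When is that flawed?**

It is flawed when the products include a leukotriene A-type epoxide. Leukotriene A4 hydrolyzes within seconds in buffer, but some 15,16-epoxytriene from α-linolenic acid apparently survives a half-hour neutral incubation and ether extraction. Methanol then slowly converts it into equal amounts of two 9-methoxy-16-hydroxy diastereomers, so counting only diols underestimates the epoxide. The warning signs are triene absorption near 260, 270 and 280 nm and a 1:1 diol pair accompanied by a vicinal diol. The evidence comes from one enzyme system, but such extracts deserve prompt analysis.

**2. Does that concern apply to her sample?**

It does not, because her substrate is linoleic acid. With only two double bonds, it lacks the additional bis-allylic position needed to turn a hydroperoxide into an epoxytriene. Her spectra agree, showing a conjugated diene and no triene. Methanol is suitable for these ordinary hydroperoxides, so she can use the stored extract without an aprotic comparison or an adduct correction.

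**3. How should she obtain the ratio?**

She should reduce an aliquot with a small excess of triphenylphosphine and convert the resulting hydroxy acids to methyl esters. After evaporating the solvent and redissolving the residue in hexane, she should separate the esters on silica with about 0.7% isopropanol in hexane, monitoring 234 nm. She can assign the peaks with authentic standards and confirm the hydroxyl positions by GC/MS of the trimethylsilyl ethers.

Finally, she should divide the area of the 13-hydroxy peak by that of the 9-hydroxy peak. The two cis,trans dienes have nearly the same molar absorptivity, so this area ratio gives the ratio she wants.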